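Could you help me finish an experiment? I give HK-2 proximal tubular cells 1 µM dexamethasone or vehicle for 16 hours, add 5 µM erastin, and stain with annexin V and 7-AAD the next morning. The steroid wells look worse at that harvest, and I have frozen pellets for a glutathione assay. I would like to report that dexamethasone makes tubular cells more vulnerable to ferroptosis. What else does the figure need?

Data like yours arise when a harvest catches the first of two competing steroid actions. Dexamethasone lowers glutathione, which favors early death. It also induces ferritin and reduces the ferrous iron that drives lipid peroxidation. Erastin kills slowly, so by evening your vehicle wells may contain more dead cells than your steroid wells.

Above all, the figure needs later harvests. Keep pretreatment fixed and sample from the first deaths until most controls have died, perhaps at 12, 16, 20, 24 and 28 hours. Count double-negative cells as viable. For each replicate and harvest, calculate:

R = viable fraction with dexamethasone and erastin / viable fraction with vehicle and erastin.

Values below 1 mean sensitization, and values above 1 mean protection. Test the treatment-by-time interaction, and claim reversal only if the early and late effects are opposite. Area under the curve or time to half-maximal death could conceal a crossing.

Then work through the supporting checks.

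1. Confirm any late protection by LDH release and C11-BODIPY oxidation, and verify rescue by ferrostatin-1 and deferoxamine. If cumulative death falls within a group, look for cell loss or regrowth.
2. Alongside glutathione, measure ferritin heavy chain and labile iron early and late, including steroid-only wells. Use 1 µM FerroOrange for 30 minutes in serum-free medium and read immediately, unwashed. Ferritin can rise during sensitization, so it cannot prove protection.
3. Compare sorafenib and FINO2 with RSL3 and FIN56, noting exposure times. Protection may be absent with the latter pair.
4. Vary the steroid dose and knock down the glucocorticoid receptor, which should remove protection and blunt ferritin induction.
5. Test the iron explanation, which is still correlative, by ferritin knockdown or iron repletion.

Evidence for reversal is limited to one line, so establish whether and when your own cultures cross before wording the conclusion.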